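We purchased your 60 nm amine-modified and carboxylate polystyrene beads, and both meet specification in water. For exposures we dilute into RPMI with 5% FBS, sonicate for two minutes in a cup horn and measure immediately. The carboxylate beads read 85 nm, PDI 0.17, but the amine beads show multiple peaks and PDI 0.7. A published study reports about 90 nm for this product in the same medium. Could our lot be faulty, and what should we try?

A faulty lot is unlikely, since the beads meet specification in water. Try omitting the sonication first. In serum-containing medium it can itself aggregate amine beads, even at settings that suit carboxylate ones.

To check, split a fresh dilution, only vortex one half and sonicate the other. Measure immediately and after your exposure period, alongside a medium blank, because serum produces its own small peaks. If vortexing initially gives one main peak and a PDI around 0.2, use that. Prepare just before dosing, as they can still clump over hours.

If both halves are poor, salt screening and protein bridging are likelier. Add the beads from water dropwise to neat FBS while vortexing. Leave for 10 minutes and dilute with RPMI to 5% serum, treating the carboxylate beads identically.

If large aggregates remain, lower the bead concentration or try precoating with excess BSA. Check the concentration, mixing order and any sonication behind that 90 nm figure too. Should none of this help, send us the lot number and both water and medium traces so we can investigate.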